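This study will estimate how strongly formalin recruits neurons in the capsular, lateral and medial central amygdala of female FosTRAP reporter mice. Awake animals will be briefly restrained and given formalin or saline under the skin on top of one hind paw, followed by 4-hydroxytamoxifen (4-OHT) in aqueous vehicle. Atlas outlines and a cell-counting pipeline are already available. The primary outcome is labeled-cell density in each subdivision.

Restraint and puncture activate the very nucleus being measured, but their effect is brief, whereas formalin's lasts for hours. Dosing at the one-hour Fos peak would risk permanently labeling both populations, which counting cannot separate. The planned 4-OHT delay is therefore five hours. Saline labeling is expected to be elevated at two hours and close to baseline at five.

Because support is preliminary and may not transfer to these females, a pilot will cross both treatments with both delays and include a 4-OHT-only group. We will select the delay at which saline approaches that group while formalin remains high. Total cell yield will not decide the choice.

Counts will be made by hemisphere and subdivision at matched rostrocaudal levels. Provided treatment does not alter primary visual cortex labeling, each animal's score will be its target density divided by its visual cortex density. We will test whether formalin scores exceed saline scores, with the mouse as the experimental unit. Conclusions will concern neurons active during the transition to sensitization, since exclusively acute responders may go unlabeled.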